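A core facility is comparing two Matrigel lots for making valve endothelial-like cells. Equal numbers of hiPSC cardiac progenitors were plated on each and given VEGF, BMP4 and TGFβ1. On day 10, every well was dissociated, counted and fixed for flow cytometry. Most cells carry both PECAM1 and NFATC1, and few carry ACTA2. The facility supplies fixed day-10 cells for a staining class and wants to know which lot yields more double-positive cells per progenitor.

Use the day-10 counts and staining directly, and choose the lot with the higher yield.

Suppose a well starts with P progenitors and contains N cells at harvest. Flow cytometry samples those cells and estimates the double-positive fraction f. The well therefore holds N × f desired cells, and its yield is Y = N × f/P.

Now let d be the fraction of those cells that lose their endothelial identity in culture between measurement and use. Ignoring growth and death, the usable yield is Y × (1 − d). After specification with BMP4 and TGFβ1, d can become large by day 16 even when ACTA2 starts low. That is why EndMT controls call for VEGF-only specification and an endpoint check. Findings on this drift are mixed between labs, so anyone keeping live cells should measure it locally.

Here the cells are fixed at harvest and spend no further time in culture. Thus d is zero and the usable yield is Y. Calculate it for both lots across independent differentiations and compare the paired values.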